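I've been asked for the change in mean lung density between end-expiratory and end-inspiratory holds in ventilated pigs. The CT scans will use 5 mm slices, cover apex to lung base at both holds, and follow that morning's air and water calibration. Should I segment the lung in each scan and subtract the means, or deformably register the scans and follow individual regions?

Scanner drift is the obvious worry, but same-day calibration deals with it.

What makes me pause is tissue moving between two measurements. That biases a comparison when some material enters or leaves the sample and differs from the rest. In a fixed plane above a pig's diaphragm, density can rise about 3 HU/mm towards the hila, so inspiration brings in denser lung and hides part of the fall. Labs differ on this, and I'd check the gradient for any single-slice job.

These scans, though, contain the entire lung both times. Tissue leaving one slice enters another that I also count, so the sample keeps all its members.

I'll take the first route. I'll segment each scan with the same rules for vessels and bronchi, average over all lung voxels, and subtract expiration from inspiration. That goes in the report as the whole-lung change between holds, with no motion correction.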